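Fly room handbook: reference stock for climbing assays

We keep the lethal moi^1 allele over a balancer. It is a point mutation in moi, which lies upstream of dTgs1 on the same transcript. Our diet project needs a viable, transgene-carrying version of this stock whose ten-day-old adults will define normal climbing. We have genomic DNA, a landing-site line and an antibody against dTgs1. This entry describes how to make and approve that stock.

1. Clone moi and dTgs1 together, both intact and in their natural arrangement. This matters most, because moi^1 also cuts dTgs1 to about half. Supplying moi alone gives living but impaired flies, and a weak reference can hide harm from a diet.
2. Drive the fragment with the tubulin promoter, which is known to rescue. A native promoter would need validating.
3. Blot dTgs1 in replicate from control, mutant and rescued larvae, collected before the mutants die. Divide each band by its loading control, then by the same ratio in controls. A value near one shows that the protein is restored.
4. Check larval contractions, and score wing expansion in every emerging adult. Discarding malformed flies first would conceal incomplete rescue.
5. Compare zero, one and two transgene copies in wild type, with matched insertion-site controls. This tests for excess dosage without sacrificing dTgs1.
6. Approve the stock only after comparing day-ten climbing with background-matched wild type. Existing evidence for this rescue does not extend to adult climbing.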